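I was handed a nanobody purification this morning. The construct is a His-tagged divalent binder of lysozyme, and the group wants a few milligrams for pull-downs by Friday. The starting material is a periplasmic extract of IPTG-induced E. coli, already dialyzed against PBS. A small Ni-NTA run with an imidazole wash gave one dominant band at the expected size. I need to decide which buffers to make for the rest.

Can I trust that gel? I would hesitate with protein secreted by methanol-induced Pichia, where yellow pigment can remain attached through salt and imidazole despite a clean lane. That is when I would add a 1% lauryldimethylamine N-oxide wash and a long rinse on the column. But this nanobody came from E. coli periplasm and never met Pichia medium, so the detergent has no job to do. I will load the extract, wash with 20 column volumes containing 20 mM imidazole, elute at 300 mM, and check the fractions by SDS-PAGE as usual.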